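Anyone profiling a bacterium would suppose its official reference strain to be a safe representative. In Gardnerella vaginalis, that strain releases no detectable formate, probably because of a broken gene, and so can hide the species' ability to feed its neighbours.

Fly geneticists similarly trust "driver" stocks, which switch on an added gene in chosen cells. Yet one glial driver can stall the removal of nerve-muscle junctions unaided, for reasons unknown, inflating the added gene's apparent effect. One background subtracts and the other adds, but each was presumed ordinary without being examined.

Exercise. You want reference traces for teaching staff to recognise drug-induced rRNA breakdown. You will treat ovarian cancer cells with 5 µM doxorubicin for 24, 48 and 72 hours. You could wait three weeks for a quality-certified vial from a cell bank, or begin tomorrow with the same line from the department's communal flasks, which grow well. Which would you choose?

Solution. The communal culture, like the reference bacterium and the driver, is trusted because it is familiar. Anything it carries would enter your traces as an effect of the drug. The specific danger is Mycoplasma, which good growth doesn't exclude. Infected cells can give a few sharp, reproducible bands where clean cells give diffuse fragments. Staff would learn to expect the bands and to reject real responses as spoiled RNA.

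Choose the banked vial. Since the trouble is an acquired infection, you needn't change to a different line. Confirm that the certificate covers Mycoplasma, and test the experimental cultures by PCR too, particularly before explaining any sharp bands. Repeat with clean cells if they are positive. Present smearing that increases with exposure, beside intact untreated controls, as the typical response.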